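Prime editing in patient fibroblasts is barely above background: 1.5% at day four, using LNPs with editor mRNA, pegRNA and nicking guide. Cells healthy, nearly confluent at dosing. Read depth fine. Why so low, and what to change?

My best bet is that the cells were too confluent. Contact-inhibited fibroblasts have low dNTP levels, which limits the editor's reverse transcriptase. Replate the day before, dose at 40 to 60% confluence and keep them growing, harvesting on days three and seven.

Three other causes are worth considering, in this order.

- Mismatch repair may be removing the edit, especially if it's a small substitution optimised in HEK293T cells, where repair is partly defective. Add MLH1dn mRNA, or put a few silent changes beside the edit, ideally disrupting the PAM.
- The pegRNA may be unstable or poorly designed. Use an end-modified synthetic epegRNA, or PE7 with a compatible pegRNA, to protect the 3′ extension. If the design is untested, compare primer binding sites of about 8 to 14 nucleotides and a few template lengths. Use a PE3b nick where possible to limit indels.
- Too little intact editor may be arriving. The mRNA is over 6 kb, so check its integrity and encapsulation, and use N1-methylpseudouridine material because fibroblasts respond strongly to foreign RNA. Try 0.25, 0.5 and 1 µg total RNA per well of a 24-well plate, starting near 6:3:1 mRNA to pegRNA to nicking guide by weight.

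To separate these in one plate, compare confluent and dividing cells, each with your pegRNA and a proven control such as one at HEK3, with and without MLH1dn. Add a well receiving Cas9 or base editor mRNA and a good guide in the same LNP. If that fails, fix delivery first. If only the control pegRNA works, redesign yours.

Include untreated cells from the same patient, since 1.5% may be partly sequencing error, and check your existing reads for patient variants under the spacer or primer binding site.

If editing stays low, electroporate the same RNAs. If the change is a suitably placed transition, a base editor is often the easier route.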